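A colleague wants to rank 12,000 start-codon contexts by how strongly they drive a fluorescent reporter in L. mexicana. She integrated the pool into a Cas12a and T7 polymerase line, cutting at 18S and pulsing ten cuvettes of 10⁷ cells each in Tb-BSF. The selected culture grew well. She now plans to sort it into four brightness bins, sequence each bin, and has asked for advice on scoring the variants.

The scores will depend on how many independent integrants stand behind each variant. Her ten pulses probably founded 50,000–70,000 lines, or about five per variant. One odd clone could shift a score, scarce variants will be absent, and deeper sequencing cannot supply more founders.

She should rebuild before sorting. Cas12a cutting combined with Lonza's Basic Parasite Nucleofector kit transforms around 1% of cells, while Tb-BSF manages about a twentieth of that. For 250-fold coverage she needs three million founders, which means three kit cuvettes.

Each takes 10⁸ washed cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and crRNA template in 20 µL, heat-sterilized. One X-001 pulse on a Nucleofector 2b is followed by six hours of recovery in 20–50 mL, then selection for both donor and Cas12a.

Because the expected rate comes from a single laboratory, she should confirm it by limiting dilution straight after transfection. She should also passage more than three million viable transfectants each time and compare the pool with the plasmid library by sequencing.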